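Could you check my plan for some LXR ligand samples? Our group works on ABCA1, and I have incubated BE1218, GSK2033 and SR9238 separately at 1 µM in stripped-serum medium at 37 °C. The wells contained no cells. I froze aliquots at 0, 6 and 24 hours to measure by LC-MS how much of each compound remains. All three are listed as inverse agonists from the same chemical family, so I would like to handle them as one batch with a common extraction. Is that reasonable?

Yes, batch them. A shared label or family becomes misleading when you use it to predict whether a ligand raises or lowers transcription, since these relatives can move ABCA1 in opposite directions. Your wells have no cells and your readout is concentration, so chemical similarity is a sensible starting point.

Use the common extraction with an internal standard, check recovery for each compound, and calibrate each in the same medium. Report the percentage remaining as 100 × concentration at each time/concentration at time zero, separately for each ligand. No activity classification is needed.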